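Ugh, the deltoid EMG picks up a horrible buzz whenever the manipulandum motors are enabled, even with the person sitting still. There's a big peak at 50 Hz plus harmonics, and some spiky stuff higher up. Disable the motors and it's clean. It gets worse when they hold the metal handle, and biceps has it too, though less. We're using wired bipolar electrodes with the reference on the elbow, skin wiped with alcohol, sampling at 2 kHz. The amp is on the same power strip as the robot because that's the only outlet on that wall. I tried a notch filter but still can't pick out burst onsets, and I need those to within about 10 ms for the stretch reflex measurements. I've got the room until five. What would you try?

My best bet is motor-drive noise reaching the amplifier through the shared supply and through the participant via the handle. The spikes are probably drive switching, which a notch won't remove.

Record ten seconds of rest with the motors enabled after each change. First, run the amp and acquisition laptop on batteries if possible, or use an extension lead to another circuit. Unplug any sync cable to the robot too, and if that helps, use an optically isolated trigger. Next, cover the handle with a thick plastic or rubber grip and keep the arm off other metal. Never disconnect a protective earth.

Then improve the contacts, since mismatched impedances let interference through. Lightly abrade the skin, fit fresh electrodes, aim for under 10 kilohms, and try the reference on the acromion. Twist the leads and route them away from the motor cables. If it still buzzes with the inputs shorted to reference, suspect the amp's supply or cabling.

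If nothing works by four, borrow active or wireless electrodes, allowing for any fixed delay, and ask the robot's maker to check shielding and drive filtering. Meanwhile, subtract mains harmonics fitted to the period before each stretch, as notch ringing can smear onsets.

Before leaving, run the perturbation with the arm resting off the handle, since a motor artifact can mimic a reflex.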